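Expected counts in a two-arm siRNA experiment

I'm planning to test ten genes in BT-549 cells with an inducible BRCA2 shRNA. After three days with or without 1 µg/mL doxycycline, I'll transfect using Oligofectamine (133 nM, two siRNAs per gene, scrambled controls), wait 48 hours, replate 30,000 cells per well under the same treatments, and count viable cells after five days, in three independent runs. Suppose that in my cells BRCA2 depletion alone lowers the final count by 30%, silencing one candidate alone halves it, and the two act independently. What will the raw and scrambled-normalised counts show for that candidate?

Independent effects multiply, so the candidate siRNA should remove the same fraction of the final count in each arm. Dividing by each arm's own scrambled control then cancels the BRCA2 effect, along with any proportional effect of doxycycline or transfection. Replating equal numbers removes earlier differences in cell number, but the stated effects already refer to final counts.

That cancellation would fail if doxycycline pretreatment changed siRNA efficiency, since a scrambled control cannot report knockdown. The induced hairpin could, for example, compete for Argonaute. Assuming a roughly proportional response, moving the normalised count from 0.50 to 0.60 would require losing a fifth of the silencing effect. At 133 nM, siRNA is probably in excess, and 1 µg/mL doxycycline has no obvious reason to alter lipid delivery that much. Measuring knockdown in both arms is a sensible way to validate a hit, but a substantial difference is not expected.

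Crowding could also compress differences if controls plateau first. However, the supposed 30% and 50% reductions are already effects on the final count, and keeping controls subconfluent preserves the multiplication.

If the scrambled count without doxycycline is N, the expected raw counts are 0.70N for scrambled with doxycycline, 0.50N for the candidate without doxycycline, and 0.35N for both together. An illustrative 200,000 control cells would thus give 140,000, 100,000 and 70,000. The scrambled-normalised value is 0.50 in both arms, giving a between-arm ratio of 1. The combination has the lowest raw count but shows no synthetic lethality.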